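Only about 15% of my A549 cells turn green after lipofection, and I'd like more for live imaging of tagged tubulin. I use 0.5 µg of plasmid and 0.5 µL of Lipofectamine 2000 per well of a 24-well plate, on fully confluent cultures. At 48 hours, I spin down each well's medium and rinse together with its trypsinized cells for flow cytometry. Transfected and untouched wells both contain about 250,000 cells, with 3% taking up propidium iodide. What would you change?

Most people would first adjust cell density and the ratio of lipid to DNA, and that is the right move here.

A low green fraction sometimes accompanies heavy caspase-dependent apoptosis set off by lipofection. The signs are reduced live counts and many dead cells in the medium. In that case, adding Q-VD-OPh shortly beforehand and leaving it in can improve both survival and expression. You already collect the detached cells, though, and your totals and dead fractions match untouched wells. Your transfection is not killing cells, so work on delivery.

1. Check the plasmid's concentration and integrity, and use a low-endotoxin preparation.
2. Seed healthy, low-passage cells to reach about 70 to 80% confluence at transfection. Plasmids enter the nucleus more readily in dividing cells, so this may be your largest gain.
3. Give each well 500 µL of medium containing serum and no antibiotics.
4. Hold DNA at 0.5 µg and test 0.5, 1, 1.5, and 2 µL of lipid in triplicate. Your present ratio is on the low side.
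5. Dilute the DNA and lipid separately in 25 µL of Opti-MEM each. Combine them, wait 5 to 20 minutes at room temperature, and add the mixture dropwise. Use the same waiting time throughout.
6. Include untreated wells and a reliable GFP plasmid, which will help distinguish poor delivery from weak expression of your fusion.
7. Harvest at 48 hours exactly as you do now. Multiply total cells by the live fraction and by the green fraction among live cells.
8. Choose the condition with the most live green cells and normal-looking microtubules, then repeat it on another day.

Keep collecting the medium during this titration, since that will reveal whether the higher lipid doses introduce toxicity.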